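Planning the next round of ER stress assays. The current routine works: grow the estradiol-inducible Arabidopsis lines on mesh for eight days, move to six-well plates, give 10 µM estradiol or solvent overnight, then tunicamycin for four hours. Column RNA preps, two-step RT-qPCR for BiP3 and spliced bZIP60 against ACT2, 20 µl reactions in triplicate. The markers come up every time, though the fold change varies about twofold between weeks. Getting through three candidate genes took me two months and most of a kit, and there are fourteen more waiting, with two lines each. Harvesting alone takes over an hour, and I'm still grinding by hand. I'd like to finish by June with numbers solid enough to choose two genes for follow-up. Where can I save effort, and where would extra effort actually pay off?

I'd turn this into a lean screen of all fourteen, then spend the replication on the best four. The biggest savings are in handling. Freeze seedlings in tubes with steel beads and borrow a bead mill, use a TRIzol-type extraction with DNase, and run 10 µl qPCRs in duplicate. Growing about fifteen seedlings per well in liquid half-strength MS removes the mesh transfer, though check it once against your current routine.

First confirm induction in each line and drop any that fail. Then screen with just tunicamycin, with and without estradiol, in two independent weeks. That is at most 112 candidate samples, manageable in four batches. Keep both lines, since their agreement is your best protection against insertion effects. Unstressed samples can wait for the shortlist.

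Put extra effort into including an empty-vector line, or Col-0, given tunicamycin with and without estradiol in every batch. Estradiol itself can dampen BiP3 and spliced bZIP60 induction, making an inactive gene look protective in both its lines. That may not happen with tunicamycin, so check in the pilot, and if it does, use the lowest dose and shortest exposure that induce well and revisit your first three genes. Add a second reference such as PP2AA3, because ACT2 can shift under stress. I'd also run one tunicamycin series, roughly 0.5 to 5 µg/ml, and choose a submaximal dose, since a saturated response can hide modifiers.

Twofold variation between weeks is ordinary. Compare estradiol with solvent within each batch, then subtract the control's ΔCt shift from each line's. Test this as the genotype × estradiol interaction, with week as a block. Your hour of harvesting matters more than the weekly variation, as it stretches a four-hour treatment to five. Stagger the additions to match harvest order, keep pairs together, and use single-use aliquots of one tunicamycin stock.

Rank genes by that corrected effect size and agreement between lines, then give the top four the full design in three or four independent experiments. Add a tunicamycin growth or recovery assay before choosing the final two, since lower markers could mean either less stress or impaired signalling. Allow two weeks for piloting, five for screening and five for confirmation, sowing weekly so batches overlap.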